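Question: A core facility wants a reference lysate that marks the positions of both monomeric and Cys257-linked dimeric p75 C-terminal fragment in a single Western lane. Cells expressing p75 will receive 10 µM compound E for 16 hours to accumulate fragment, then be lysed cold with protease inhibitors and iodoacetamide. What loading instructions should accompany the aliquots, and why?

Model answer: The preparation must disperse a protein without severing the link between its subunits. Protecting such a link absolutely can defeat the purpose, since poorly dispersed material runs as a streak instead of marking a size.

Told simply to omit reductant, users could get a smear with little monomer, probably because this fragment aggregates. Told to reduce fully, they would lose the dimer. Either way, one reference band could be missing.

Experience, so far from a single laboratory, is that 1% β-mercaptoethanol clears the smear and leaves this dimer standing. The instructions should therefore specify SDS sample buffer with 1%, about 140 mM, and rule out both standard 5% buffer and equimolar DTT. They should fix the heating and time in buffer, and require an empty lane beside fully reduced samples. Before release, confirm that this procedure gives bands near 25–30 and 50 kDa.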